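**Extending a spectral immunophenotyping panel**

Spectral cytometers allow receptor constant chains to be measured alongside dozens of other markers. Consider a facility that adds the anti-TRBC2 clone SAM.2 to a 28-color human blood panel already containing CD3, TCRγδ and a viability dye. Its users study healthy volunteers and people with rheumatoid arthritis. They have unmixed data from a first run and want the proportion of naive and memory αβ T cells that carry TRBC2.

The natural first move is to gate the visibly positive cells. However, unmixing cannot recover signal from antibody that never stayed bound. SAM.2 can leave a substantial minority of TRBC2+ cells in the negative population, and the loss varies by donor. Expressing counts relative to the sum of TRBC1 and TRBC2 single positives still underestimates usage.

The remedy is a validated stain for both chains. Add directly conjugated JOVI.1 for TRBC1 and verify that the remaining antibodies do not dim it. Because findings on individual clones conflict between laboratories, test the complete panel on several healthy donors. Live, single CD3+TCRγδ− cells should divide into two distinct clusters, leaving only a few percent double-negative or double-positive. If many are double-negative while TRBC1 is sharp, evaluate another reagent, such as JX1.1 or KFNM. Then report TRBC2+ cells as a percentage of all αβ cells in each subset.

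The TRBC1-negative percentage is an acceptable inferred substitute only for healthy, resting cells with two clean peaks. In patients, TRBC1 alone can yield artifactual dim populations, and activated or malignant cells may lose surface receptor altogether.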